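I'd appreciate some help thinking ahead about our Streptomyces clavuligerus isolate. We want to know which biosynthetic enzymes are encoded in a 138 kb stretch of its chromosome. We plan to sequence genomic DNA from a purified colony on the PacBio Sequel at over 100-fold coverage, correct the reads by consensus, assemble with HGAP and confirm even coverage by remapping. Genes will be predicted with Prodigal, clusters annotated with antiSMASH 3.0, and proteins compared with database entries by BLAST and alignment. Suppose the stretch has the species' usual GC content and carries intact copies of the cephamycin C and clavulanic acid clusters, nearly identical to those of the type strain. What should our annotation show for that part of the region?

Let's follow the DNA. While the colony grows and waits for harvest, the cells may switch antibiotic production on or off, but the genes stay put. At lysis the chromosome breaks into overlapping pieces, each read repeatedly as a circular template or covered by other molecules. At over 100-fold coverage, we should recover this stretch accurately. An occasional residual insertion or deletion could split a gene, but that would stand out against the type-strain protein.

Next the sequence meets Prodigal, and we might worry about miscalled genes. At roughly 72% GC, stop codons are scarce, so spurious open reading frames are long. However, Prodigal trains on the genome and uses its strong codon-position bias, which works well in Streptomyces. We may get a few wrong starts or miss a tiny gene. To change our conclusion, it would have to lose whole, well-conserved enzymes, which is unlikely.

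So we should see both clusters side by side, spanning roughly 50 to 60 kb, with proteins nearly identical to the type strain's. For cephamycin C, we expect lat, pcbAB, pcbC, cefD, cefE, cefF, cmcI, cmcJ and cmcH, with the regulator ccaR. For clavulanic acid, we expect ceaS2, bls2, pah2, cas2, gcaS and car, with the regulator claR and accessory genes. Because the clusters adjoin, antiSMASH may draw them as one combined beta-lactam and nonribosomal peptide region, which our BLAST matches will readily resolve into the two pathways.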